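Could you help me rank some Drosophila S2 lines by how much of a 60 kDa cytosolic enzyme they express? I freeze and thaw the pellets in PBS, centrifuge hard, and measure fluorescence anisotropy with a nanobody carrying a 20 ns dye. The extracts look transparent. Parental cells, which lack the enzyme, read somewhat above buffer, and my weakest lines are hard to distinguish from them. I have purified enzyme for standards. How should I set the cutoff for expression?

Hold off on the cutoff until you have digested the extracts. Insect DNA and RNA can stay dissolved through centrifugation, and by thickening the sample or binding the dye, they can slow free nanobody so that it looks bound. Subtracting the parental signal will not recover the range this costs.

Freeze-thaw three times in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type nuclease, which needs that magnesium. Start with 90 minutes at 37 °C for 50 million cells per mL. These conditions come from human cells, so check by immunoblot that your enzyme remains intact and soluble, and go colder if necessary. Spin at 20,000 × g for 20 minutes at 4 °C, then read after 10 minutes with probe.

Compare an irrelevant, identically labeled nanobody in buffer, digested extract and mock-treated extract, extending digestion until its signal levels off. Subtract this control from each sample. Finally, spike standards into digested parental extract, keeping total extract constant. Your cutoff is 3.3 times the blank standard deviation divided by the calibration slope.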